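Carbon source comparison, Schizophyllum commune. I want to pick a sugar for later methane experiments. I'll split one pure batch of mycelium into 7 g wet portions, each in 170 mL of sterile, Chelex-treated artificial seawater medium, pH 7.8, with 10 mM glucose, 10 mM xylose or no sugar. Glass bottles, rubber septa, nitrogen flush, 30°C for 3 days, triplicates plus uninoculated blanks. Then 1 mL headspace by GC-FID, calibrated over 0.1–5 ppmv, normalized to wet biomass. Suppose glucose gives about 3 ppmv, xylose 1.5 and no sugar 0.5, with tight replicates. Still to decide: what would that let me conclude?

I'll trace the methane from its source to the detector. Each sugar bottle holds 1.7 mmol of sugar, while 3 ppmv in an assumed 100 mL headspace is roughly 12 nmol of methane. That is a tiny side product, so its carbon could come from the sugar or from fungal reserves.

At that scale, I wonder whether the septa, medium or dead mycelium could release it without metabolism. The blanks cover the bottle and medium, provided they include each sugar. The no-sugar bottles contain the same fungal material and reach only 0.5 ppmv, background included. To explain the ranking, nonliving release would have to rise sixfold with glucose and threefold with xylose. That is unlikely in mild, metal-depleted, nitrogen-flushed medium at 30°C.

Once made, methane divides between liquid and gas. It is poorly soluble, so only a few percent stays dissolved in that headspace arrangement, and the fraction is the same across treatments. A pure anoxic culture has no plausible route for consuming much of it. Fermentation CO2 could dilute the sampled gas somewhat, but that would tend to understate production in the most active bottles.

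During incubation and sampling, air could get in, carrying about 2 ppmv methane. Yet air cannot produce 3 ppmv, and reaching 1.5 from 0.5 would mean replacing about two thirds of the sample, reproducibly and only with xylose. Finally, all the readings lie within the calibration range, and equal portions of one batch make the starting wet weight a fair denominator.

With low blanks, I would conclude that both sugars stimulate methane production and choose glucose. It gives twice the xylose concentration, or about 2.5 times the increase over no sugar. That applies to 10 mM over three days, and showing that the sugar's own carbon becomes methane would take a 13C label.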